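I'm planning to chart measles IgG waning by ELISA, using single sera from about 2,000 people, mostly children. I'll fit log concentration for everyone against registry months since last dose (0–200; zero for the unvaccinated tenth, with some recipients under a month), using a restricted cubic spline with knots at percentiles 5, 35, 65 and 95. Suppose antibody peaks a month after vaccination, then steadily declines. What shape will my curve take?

The difficulty lies in who sits at zero months. About 200 unvaccinated people will be there, mostly seronegative apart from those with maternal antibody or past infection. They are joined by recent first-dose recipients who have not yet seroconverted. Their concentrations could be roughly ten to a hundred times lower than those of people vaccinated a few months earlier. The recent recipients alone would probably matter little, but a tenth of the sample at one end of the axis has considerable leverage.

Your spline cannot make the abrupt jump those data require. Because more than 5% of values are zero, the first knot falls at zero, and the next, at the 35th percentile, probably lies a few years out. A single cubic spans that interval, so the fit will be dragged down at zero and spread a one-month rise over years, then overshoot. Only a largely immune unvaccinated group would spare you this, which is unlikely among mostly children.

Expect a hump: the curve will start low, climb to a false peak near the second knot, roughly two to four years after vaccination depending on your sampling, and then decline, perhaps flattening in the tail. It will show antibody rising over a period when it is really falling.

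Fit the waning curve only to vaccinated people sampled at least a month after their dose, recalculate the knots in that group, and account for dose number. Summarise the unvaccinated and very recent recipients separately. You should then recover the steady decline.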